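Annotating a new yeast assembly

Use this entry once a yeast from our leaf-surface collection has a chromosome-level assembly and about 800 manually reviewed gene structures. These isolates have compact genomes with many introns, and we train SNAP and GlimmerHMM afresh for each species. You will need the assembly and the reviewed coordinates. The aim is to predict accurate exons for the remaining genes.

Choose the training flank length separately for each program, since it can matter as much as gene number.

1. Withhold tuning and test genes, so that scores reflect unseen sequence.
2. Export the same training genes with 250, 500 and 1,000 bases per side, so that only length varies.
3. Train both programs on every export. Long flanks can substantially hurt SNAP's exons while leaving GlimmerHMM level.
4. Keep each program's best length by tuning-set exon sensitivity and specificity, because no universal value is established.
5. Confirm by resampling training genes before testing once, as small leads may be noise.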